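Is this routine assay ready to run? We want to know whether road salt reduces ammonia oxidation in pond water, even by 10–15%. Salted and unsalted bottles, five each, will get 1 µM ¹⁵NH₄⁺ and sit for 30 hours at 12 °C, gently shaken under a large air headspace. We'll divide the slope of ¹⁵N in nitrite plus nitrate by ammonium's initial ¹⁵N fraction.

Most people would ask about oxygen depletion, but shaking under plenty of air covers that.

I'd question letting one early measurement stand for the whole incubation. When a calculation has no place for a real contribution, something else gets charged with it. In brain spectra, omitting macromolecules probably inflates the fitted signal of the neurotransmitter GABA, although the fit looks excellent.

You have no term for the unlabelled ammonium that organisms release. It weakens the label, so your error runs downward. Should salt speed that release, you could blame it for inhibiting oxidisers that are working normally.

As written, the assay can't establish a 10–15% effect. Replicates share the bias, and linearity hides it: an exponential halving of the label fraction leaves the rate about 28% low with r² near 0.99. Add measurements of ammonium's ¹⁵N fraction at 0, 10, 20 and 30 hours, and divide by each treatment's time average. If you can't, run matched ¹⁵NO₂⁻ dilution bottles with and without salt, and require the decrease to appear there too.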